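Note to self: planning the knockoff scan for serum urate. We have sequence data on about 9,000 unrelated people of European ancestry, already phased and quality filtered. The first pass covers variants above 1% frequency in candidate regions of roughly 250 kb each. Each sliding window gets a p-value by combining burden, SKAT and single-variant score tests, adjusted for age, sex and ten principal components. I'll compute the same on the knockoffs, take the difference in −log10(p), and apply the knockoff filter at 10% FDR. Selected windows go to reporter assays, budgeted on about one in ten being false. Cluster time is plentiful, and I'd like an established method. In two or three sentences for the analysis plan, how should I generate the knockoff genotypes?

My statistic measures how much better a real window scores than its synthetic copy. A causal variant produces that difference, but so does a null window that tags a nearby causal variant better than its knockoff does. The generator therefore has to preserve linkage disequilibrium, particularly with urate, where strong transporter effects could magnify small mismatches.

Ancestry and relatedness could also produce association, but unrelated Europeans and ten principal components make those lesser worries. Very rare variants are hard to imitate, but my frequency cutoff excludes them. Nearly identical knockoffs could hide true signals in tight blocks, which costs power without itself sending false windows to the bench.

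Gaussian knockoffs match only means and covariances. Genotypes near 1% are discrete and highly skewed, and my combined tests are nonlinear, so I would not assume that is enough. A hidden Markov model suits phased haplotypes and is well established.

Its size matters, though. With only a dozen or so states, it would tend to merge uncommon haplotypes, weakening the correlations among low-frequency variants that burden and SKAT tests respond to. Real null windows could then win too often. More states mainly cost computing time, which I have, and 18,000 haplotypes should support the fit.

I am fairly confident in the richer model, although its calibration here is an expectation until checked, so the plan will read as follows. "We will generate knockoff haplotypes for each region with SNPknock, using a fastPHASE hidden Markov model fitted to the phased data with 50 haplotype states, and sum each person's pair to obtain knockoff genotypes. Before selecting windows for reporter assays, we will run the complete pipeline on phenotypes simulated from the real genotypes, including strong causal effects, and require an average false discovery proportion of no more than 10%, counting windows without a causal variant as false."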